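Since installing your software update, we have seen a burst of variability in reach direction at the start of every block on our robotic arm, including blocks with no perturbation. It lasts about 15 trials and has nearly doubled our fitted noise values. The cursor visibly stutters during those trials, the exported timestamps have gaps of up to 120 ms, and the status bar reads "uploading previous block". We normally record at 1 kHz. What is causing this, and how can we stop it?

The previous block's upload is most likely stalling the display and recording, so participants are reaching with disrupted feedback. To confirm this and stop it:

1. Wait for the upload message to clear before starting a test block. Timestamps should stay 1 ms apart.
2. Defer uploads until the session ends, if your settings allow it. Otherwise, use a fixed break long enough for uploading, since break length affects forgetting.
3. If gaps persist, roll back the update and send support both version numbers, the logs and an affected export.

For existing data, flag trials by their timestamp gaps and refit with those excluded from the likelihood but kept in the trial sequence. Interpolation won't help, because the stutter probably changed the reaches themselves.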